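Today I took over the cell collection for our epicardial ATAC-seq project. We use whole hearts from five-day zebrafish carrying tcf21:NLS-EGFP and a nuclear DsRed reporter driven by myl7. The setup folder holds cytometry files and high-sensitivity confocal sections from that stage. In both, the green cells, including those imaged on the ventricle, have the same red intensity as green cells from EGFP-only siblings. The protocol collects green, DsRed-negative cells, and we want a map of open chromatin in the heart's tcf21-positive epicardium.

The green cells on the ventricle are no redder than those in fish with no red transgene. That settles my choice of gate. With tcf21:NLS-EGFP and myl7:mCherry-CAAX at 96 hours, some ventricular epicardial cells have a weak red signal, and excluding them probably leaves too large a share of outflow tract cells. That loss requires epicardial cells to carry the myocardial color. Ours sit at background by both microscopy and cytometry, in the line and at the age we will use, so the existing protocol is appropriate.

This is my order of work for the day.

1. I'll dissociate the experimental hearts alongside nonfluorescent, EGFP-only and DsRed-only hearts, and use those controls to set compensation and thresholds.
2. I'll remove debris by scatter, select singlets by pulse shape, and exclude dead cells with a viability dye.
3. I'll display red intensity for all the remaining green events, as I would in any sort, and save that plot with the run.
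4. I'll collect EGFP-positive, DsRed-negative cells as epicardium. Occasional events bright in both colors can go to waste, since here they are most likely an epicardial cell stuck to a muscle cell.
5. I'll collect DsRed-positive, EGFP-negative cardiomyocytes into a second tube for comparison.
6. I'll reserve a little of each fraction for qPCR. The epicardial fraction should have more postnb, wt1a and aldh1a2 than the cardiomyocytes, and much less sarcomeric RNA. The other epicardial cells will go straight into the ATAC preparation.

In the methods I'll describe the material as tcf21-positive epicardium from whole hearts, which includes both ventricle and outflow tract. That is the population the project asks about, so I can confirm the sorter booking with the gate unchanged.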